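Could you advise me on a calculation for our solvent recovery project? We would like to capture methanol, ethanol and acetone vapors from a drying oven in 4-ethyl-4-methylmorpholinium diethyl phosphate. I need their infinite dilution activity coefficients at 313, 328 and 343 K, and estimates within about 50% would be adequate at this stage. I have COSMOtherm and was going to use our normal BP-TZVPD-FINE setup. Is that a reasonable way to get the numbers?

Your solutes are two small alcohols and a small ketone, and FINE is the right level for those in this liquid. Its typical error is under about 30%, which meets your needs. The trouble comes with hydrocarbons, where it overshoots C7–C10 alkanes about tenfold and the cheapest level, BP-SVP-AM1, does better. You have none of those. Labs do differ in their results, so compare your output with a few measured values, on the same mole-fraction basis, as you normally would. Go ahead and run all three solutes with FINE at your three temperatures.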